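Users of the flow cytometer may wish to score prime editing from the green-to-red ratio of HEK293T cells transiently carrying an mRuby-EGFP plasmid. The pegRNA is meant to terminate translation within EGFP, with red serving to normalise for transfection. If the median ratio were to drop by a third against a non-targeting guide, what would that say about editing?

The only comparator here lacks targeting as well as editing, and normalising to red does not separate the two. A targeted nickase without reverse transcriptase gives modestly less EGFP than a non-targeted editor, so the drop need not all be editing.

1. Prepare editor and nickase samples, each with targeting and non-targeting pegRNAs in a shared GFP-free backbone. Use equal DNA amounts so that dose cannot explain differences.

2. Acquire all four at 48 hours with identical gates. An mRNA check cannot replace them, because transcript levels stay similar.

3. Compare the nickase samples to locate any background. A lower ratio with the targeting guide implicates targeting. Equal falls below the non-targeted editor implicate the plasmid swap. If neither falls, none is detectable.

4. Sequence the target beyond 50,000 reads. Efficiency is correctly edited, indel-free reads divided by all mapped reads. It may trail even a background-corrected signal loss, possibly because unexpressed, unedited plasmids are counted.

5. Log the ratio change as EGFP reduction and the read fraction as efficiency.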